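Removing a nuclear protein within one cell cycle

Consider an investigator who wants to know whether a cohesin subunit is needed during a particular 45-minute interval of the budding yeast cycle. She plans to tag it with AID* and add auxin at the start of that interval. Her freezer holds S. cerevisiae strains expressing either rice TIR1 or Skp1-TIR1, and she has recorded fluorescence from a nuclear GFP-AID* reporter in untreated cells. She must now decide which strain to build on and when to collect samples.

The receptor largely decides whether this experiment can work. Ligase assembly and experience in fission yeast both suggest that Skp1-TIR1 should act faster. In S. cerevisiae, however, the fusion can take about two hours to clear a nuclear protein that plain TIR1 clears in about 20 minutes. Leftover cohesin could then make an essential function look dispensable. Plain TIR1 suits her interval, although it may lower the starting level by roughly a third. The fusion preserves that level and suits experiments that can wait two to three hours.

She should first limit basal loss by driving TIR1 from a medium-strength promoter. The tag belongs on a functionally dispensable terminus, and a Cup1 cap on the degron's outer end is worth trying. Another small protein is not a safe substitute, since Sod1 can almost extinguish reporter fluorescence.

Next she measures background-subtracted fluorescence, F, without auxin:

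leak = 1 − F(receptor)/F(no receptor)

Both strains must carry the same tagged construct, because tagging itself changes the signal.

She then adds 1 mM of the auxin NAA to early log cultures and plots F(t)/F(0) every few minutes. A cytosolic target would need following for several hours. The receptor-free culture also receives NAA, which can cause a modest dip unrelated to degradation. Of the designs that finish in time, she keeps the least leaky.

Finally, she compares the tagged cohesin strain with an untagged one without auxin, examining protein level and cohesion. Normal growth is insufficient evidence that the tag is harmless. Were she making a product, she would also compare induction before and after the diauxic shift, since premature growth arrest can sharply cut titre.

These timings are approximate defaults drawn from GFP reporters under a narrow range of conditions, and the reason for the difference is unknown. She should confirm clearance of the subunit itself by immunoblot.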